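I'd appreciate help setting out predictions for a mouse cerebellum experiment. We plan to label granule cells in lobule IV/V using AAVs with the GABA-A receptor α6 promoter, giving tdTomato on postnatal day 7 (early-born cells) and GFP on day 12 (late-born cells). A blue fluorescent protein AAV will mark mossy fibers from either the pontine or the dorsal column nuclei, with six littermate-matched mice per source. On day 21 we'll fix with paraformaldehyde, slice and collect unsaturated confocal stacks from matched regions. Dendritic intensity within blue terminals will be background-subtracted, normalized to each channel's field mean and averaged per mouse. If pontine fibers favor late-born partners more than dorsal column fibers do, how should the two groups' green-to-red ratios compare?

Let's start with what each ratio measures. We divide the green signal within blue terminals by the field's mean green, and do the same for red. Their ratio tells us how enriched late-born dendrites are at those terminals relative to early-born ones.

We might worry that GFP and tdTomato differ in brightness, maturation or dendritic filling. Overall brightness cancels in the normalization. Unequal filling may not, because the field mean includes cell bodies, but it should shift both groups by about the same factor. To mislead us, it would have to depend on which mossy fiber a dendrite contacts, which is unlikely with identical labels, ages and matched regions.

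We should also allow for cells taking up both viruses. These pull the ratios together, but would erase the difference only if the two labeled populations were nearly identical, which is unlikely with injections five days apart.

So we predict a higher normalized green-to-red ratio in the pontine mice than in the dorsal column mice. The groups need not fall on opposite sides of one, since the evidence lies in the difference between them. A color swap would be useful if we later wanted to claim an absolute preference.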